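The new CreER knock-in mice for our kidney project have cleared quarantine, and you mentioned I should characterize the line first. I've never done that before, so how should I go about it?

Start by crossing them to a Cre reporter such as Ai14 tdTomato, to learn where the line recombines, how efficiently, and whether it leaks without tamoxifen. Confirm genotypes with allele-specific PCR and keep the CreER heterozygous, since knock-ins can disrupt the host gene.

At six to eight weeks, compare double heterozygotes given tamoxifen with littermates given oil, using about three per sex per group, plus a couple of Cre-negative controls given tamoxifen. A usual starting dose, subject to your animal protocol, is 75 mg/kg intraperitoneally in corn oil daily for five days. House oil controls separately, because tamoxifen carries over between cagemates.

Two weeks later, perfuse with 4% paraformaldehyde and cut cryosections spanning cortex to papilla. Costain for your target cells and their neighbors, for example LTL for proximal tubule, uromodulin for thick ascending limb and AQP2 for collecting duct. Count both the fraction of target cells labeled and the fraction of labeled cells that are targets. The Cre-negative kidneys show how much signal is tubular autofluorescence. Also survey other organs, and check histology, blood urea nitrogen and urine albumin.

Ai14 recombines very easily, so if you plan a knockout, verify deletion of that floxed allele separately.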